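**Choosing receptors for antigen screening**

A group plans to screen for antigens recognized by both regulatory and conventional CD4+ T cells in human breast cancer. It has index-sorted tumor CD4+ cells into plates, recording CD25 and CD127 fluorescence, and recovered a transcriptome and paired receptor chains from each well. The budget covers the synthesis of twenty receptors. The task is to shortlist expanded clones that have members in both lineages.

The shortlist depends chiefly on which cells count as conventional (Tconv). Taking everything outside the regulatory (Treg) gate includes CD25+CD127+ cells, which in breast tumors can resemble activated Tregs and carry many of the same receptors. A clone that is Treg-like throughout could then rank first.

1. Use the index data to label cells as CD25-negative with any CD127 level, CD25+CD127-low, or CD25+CD127+. Regard the last group as Treg-like until checked.
2. Compare the three groups cell by cell within each tumor. Look for FOXP3, CTLA4, CCR8 and LAYN in the double-positive cells, along with the activation genes TNFRSF4 and TNFRSF9. Expect some IL7R, though less than in Tconv. Cells lacking this program and rich in CD40LG, TCF7 and ANXA1 are more likely conventional. Few tumors have been characterized this way, so let your own data decide.
3. Flag CD25+CD127-low cells with little FOXP3 and abundant CXCL13, PDCD1 and IFNG. They are weak evidence that a clone has regulatory members.
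4. Tabulate every clone across the three groups, patient by patient, and mark those present in all three. Compute each pairwise Morisita–Horn similarity, 2Σxy/(Σx² + Σy²), where x and y are a clone's frequencies in the two groups and the sums run over clones.
5. Sum the within-Treg frequencies of clones shared with Tconv, then do the same for clones shared with double-positive cells. This shows where most Treg sharing lies.
6. Compare the counts with measured sort impurity. Misassignment of 1–3% can explain a few apparent Tconv members of a dominant Treg clone.
7. Rank by size the clones with credible members of both lineages. List those confined to Tregs and Treg-like double-positive cells separately, even if fewer than twenty candidates remain. Use a pooled ranking only as a sensitivity check.

Double-positive cells may be intermediates, so retain their data. Shared receptors establish neither suppressive function nor a direction of conversion.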